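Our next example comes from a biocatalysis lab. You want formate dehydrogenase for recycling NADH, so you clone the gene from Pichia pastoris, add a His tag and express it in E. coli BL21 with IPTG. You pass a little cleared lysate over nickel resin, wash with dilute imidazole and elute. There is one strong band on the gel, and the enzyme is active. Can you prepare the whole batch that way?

Yes, you can. Some of you heard "Pichia" and hesitated, so let's think about when that hesitation is useful. When that yeast secretes a protein, especially under methanol induction, a yellow pigment can stick to the product. The gel looks lovely, yet even molar salt leaves the color behind. That is when you would try a detergent called LDAO, at one percent for twenty column volumes, and rinse it away with thirty volumes of buffer. It can clean up nanobodies, though with an enzyme you would have to check recovery and activity yourself.

But what did Pichia contribute today? It supplied only the gene. Bacteria made the protein, and the pigment comes from the yeast culture, so it cannot travel with a piece of DNA. A detergent would have no such pigment to remove, and it might upset your enzyme.

So load the rest of your lysate, wash with twenty column volumes of buffer containing twenty millimolar imidazole, and elute with three hundred millimolar. Desalt, measure the specific activity and set up your reactions.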